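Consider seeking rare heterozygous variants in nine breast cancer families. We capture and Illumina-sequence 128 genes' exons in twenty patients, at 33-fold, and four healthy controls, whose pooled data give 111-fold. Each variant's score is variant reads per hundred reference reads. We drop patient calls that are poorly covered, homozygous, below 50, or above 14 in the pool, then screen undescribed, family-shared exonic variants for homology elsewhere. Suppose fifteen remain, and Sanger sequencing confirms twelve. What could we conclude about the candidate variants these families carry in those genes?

Your score means different things in a patient and in the pool. A heterozygous patient should score about 100, whereas one heterozygous control contributes one variant chromosome against seven reference chromosomes, scoring about 14.3. Your cutoff sits almost exactly on that value. At 111-fold you expect about 14 variant reads, give or take 3.5, so a variant carried by one control escapes subtraction roughly half the time. Unequal contributions from the four controls would shift those odds.

For this to change your conclusion, much of the final list would have to be present in the controls. That is unlikely, assuming they are unrelated to the families. Variants shared with four unrelated people are mostly common and already described, so your later filter removes them. Conversely, an allele at 0.1% frequency has under a 1% chance of occurring among eight chromosomes, and ordinary sequencing error rarely approaches a score of 14. Moving the cutoff modestly should therefore barely affect the rare candidates.

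Losses on the patient side aren't cancelled by the controls or revealed by Sanger sequencing of the survivors. A score of 50 requires a third of reads to carry the variant. At 33-fold, a balanced heterozygote misses that about 2% of the time. Reference bias, thinner coverage and the need for detection in several relatives increase the loss, which limits completeness without weakening the confirmed calls.

You could conclude that these families carry at least twelve real, previously undescribed, family-shared heterozygous exonic variants in these genes, with 80% of your shortlist confirmed. They are reasonable candidates, although the list may be incomplete and none is yet shown to affect cancer risk. Inspect the control reads before calling any absent from controls, then follow up with wider segregation, population frequencies and predicted function.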